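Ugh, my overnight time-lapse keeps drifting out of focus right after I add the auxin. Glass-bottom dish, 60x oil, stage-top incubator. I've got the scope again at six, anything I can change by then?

Yes, it's most likely a temperature jolt from opening the lid and adding cooler liquid, or a nudge to the dish.

1. Warm the incubator and objective heater, if there is one, for an hour. Clamp the dish and let it settle on the oil for 30 minutes.
2. Prewarm the auxin in medium, and gently add 200 µl of 10x to 1.8 ml without touching the dish. Taped-down tubing lets you keep the lid shut.
3. Use hardware focus lock if available. Otherwise, use software autofocus or add 3 to 5 µm to each end of the stack.
4. Stay for 20 minutes and refocus before leaving.

Try a mock addition first. An instant jump means the dish moved, while a slow creep means temperature. If the earliest frames don't matter, simply start acquiring 20 minutes after dosing.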